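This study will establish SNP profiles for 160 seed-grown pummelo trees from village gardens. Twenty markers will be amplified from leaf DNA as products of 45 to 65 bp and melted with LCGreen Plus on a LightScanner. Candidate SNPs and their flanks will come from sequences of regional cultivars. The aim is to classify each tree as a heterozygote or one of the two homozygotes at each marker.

Primer placement will be the first control on quality. We will align the regional sequences and exclude any primer that overlaps a known variant at any position. Protecting only the 3' end is insufficient, because pummelo heterozygotes with another heterozygous site under the 5' end can give distorted curves that resist scoring. Surplus markers will be held ready.

About 24 trees from widely separated gardens will form the screening panel. We will examine normalised and derivative curves, then use outside primers to sequence representatives of all groups, including those that look homozygous. Inspection for uncommon shapes will continue on every later plate.

Where an assay yields several heterozygote shapes, those calls will be suspended. The atypical DNAs will be run again with a typical heterozygote and each homozygote. A curve that returns to normal will be scored.

Assays with one heterozygote shape and matching sequence will be retained. Any assay whose extra shape is reproducible will be withdrawn for all trees and replaced from the surplus.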